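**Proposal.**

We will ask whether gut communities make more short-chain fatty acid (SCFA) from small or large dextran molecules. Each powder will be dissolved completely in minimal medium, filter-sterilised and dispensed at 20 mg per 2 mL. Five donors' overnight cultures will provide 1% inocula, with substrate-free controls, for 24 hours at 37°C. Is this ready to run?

**Review.** A size comparison against an empty control invites the question of whether the additive has a second, more generic job. Calcium, for example, can seem to regulate a transporter when it is probably just stabilising the surrounding membrane, as magnesium would.

With bran, that second job may be supplying solid surfaces. Even indigestible particles can raise SCFA a little, the finest most, after a day in 5% glucose. Findings vary among laboratories, so bran studies should check inert particles of varied size and mass, with sugar present, before invoking nutrient access.

That effect requires added particles, however, and your dissolved, filtered dextrans supply none. Beads would match nothing in either treatment. Run the plan as written, and compare the two dextrans within each donor.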